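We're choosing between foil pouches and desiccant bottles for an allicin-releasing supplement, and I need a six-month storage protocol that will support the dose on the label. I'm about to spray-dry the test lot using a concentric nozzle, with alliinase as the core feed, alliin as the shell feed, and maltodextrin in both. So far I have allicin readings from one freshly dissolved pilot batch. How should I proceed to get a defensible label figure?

Change the feeds before making that lot: alliin belongs in the core channel and alliinase in the shell. Otherwise your label may inherit an avoidable loss of a fifth or more. The enzyme survives mild drying well, but in the core it stays wet longest and probably consumes inward-diffusing alliin before packaging can help. Confirm the gain against a fresh batch made your way, since supporting evidence is limited. Then seal the better powder dry in both packages, assay released allicin initially and monthly, and base the label on what remains at six months.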